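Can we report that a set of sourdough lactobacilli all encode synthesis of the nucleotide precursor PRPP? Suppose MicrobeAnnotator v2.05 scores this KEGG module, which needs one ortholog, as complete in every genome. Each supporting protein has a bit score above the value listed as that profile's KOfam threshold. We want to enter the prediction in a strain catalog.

Let S be a protein's bit score and T its profile's threshold. A standard call requires S ≥ T. A module needing one ortholog is complete whenever that call exists, so it is exactly as credible as the call.

When T is missing, this annotator accepts hits without filtering S, and a poor match can complete the module. Here T exists and S exceeds it in every genome. Removing thresholdless calls therefore changes nothing, and rescue cannot raise a full score. Enter the module as complete, as an ordinary gene prediction.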